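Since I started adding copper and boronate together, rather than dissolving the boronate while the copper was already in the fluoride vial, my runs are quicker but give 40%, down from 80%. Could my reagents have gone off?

Probably not, since the drop followed your change of procedure. My best bet is that you removed a useful wait. While you dissolved the boronate, the copper had time alone with the fluoride, and skipping that can halve conversion at low precursor loading. A copper fluoride complex may form first and react more readily with the boronate, though that is unproven. The other candidate is that copper consumes the boronate while they stand together, especially with water or alcohol present.

For your next run, add the copper solution to the fluoride, stir for a timed five minutes at room temperature, then add the boronate and heat. That addresses both causes, so try it before using more precursor.

To find out which matters, split one fluoride batch three ways, ideally in duplicate:

1. Add copper, stir for five minutes, then add boronate. A return to 80% clears your reagents.
2. Add them separately with no wait. If this is worse than the first, the wait matters, and you can test whether two or three minutes is enough.
3. Add them together as you do now. If this is worse than the second, premixing is hurting, so keep the solutions apart.

If all three stay low, try fresh anhydrous solvent and fresh copper complex, then check the fluoride drying and the boronate's purity by HPLC.

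Once the yield is back, write any wait into the protocol as its own step, so it no longer depends on how long the boronate takes to dissolve.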